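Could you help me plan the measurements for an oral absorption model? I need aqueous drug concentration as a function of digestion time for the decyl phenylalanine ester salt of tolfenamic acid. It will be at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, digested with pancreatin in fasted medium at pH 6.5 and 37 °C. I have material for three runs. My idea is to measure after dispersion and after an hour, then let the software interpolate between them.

That interpolation would overstate aqueous drug early in digestion. In your system, the salt starts well dispersed, but within minutes of enzyme addition the drug moves into dense oil and some precipitate. Most is back in the aqueous phase by an hour. A line joining the two ends passes straight over the trough.

You may wonder why this happens. There may be too little surfactant to solubilise the formulation and its digestion products. Alternatively, droplets may just become dense or coarse enough to sediment, making the trough partly a product of centrifugation. The reason for the return is unknown, though digestion of the counterion may contribute. Your sampling decision does not depend on settling this, because you need early measurements under any of these explanations.

Here is the plan.

1. In each of your three runs, withdraw samples just before enzyme and at 5, 15 and 60 minutes. Have the early tubes ready beforehand, since these will change your input most.
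2. Stop lipase activity with inhibitor the moment each sample is taken.
3. Centrifuge all samples alike. You can use 9,800 g for 15 minutes at 37 °C.
4. Collect the aqueous phase, avoiding the oil that sits just above the pellet, and assay it.
5. Correct for the dilution introduced by enzyme, titrant and sample handling.
6. Plot each run separately. An early concentration clearly below both the starting and final ones confirms that the two-point input would miss a trough.
7. Enter all four times with their replicate spread, and record the spin conditions with them.

The dip and its timing are not established in the living gut, so describe the input as an in vitro profile. Build the model on the four-point curve in place of the straight line.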